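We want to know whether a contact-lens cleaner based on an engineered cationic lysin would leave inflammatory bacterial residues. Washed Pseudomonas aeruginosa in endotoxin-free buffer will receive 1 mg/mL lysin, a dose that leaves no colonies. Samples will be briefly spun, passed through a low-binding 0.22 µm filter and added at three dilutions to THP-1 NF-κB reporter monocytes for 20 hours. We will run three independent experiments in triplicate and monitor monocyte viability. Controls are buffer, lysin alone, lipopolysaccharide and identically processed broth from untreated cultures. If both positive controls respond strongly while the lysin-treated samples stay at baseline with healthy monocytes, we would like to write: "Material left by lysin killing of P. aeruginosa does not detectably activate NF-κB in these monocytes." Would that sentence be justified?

Let's follow what actually reaches the monocytes. They can only respond to material that stays in the supernatant, passes a 0.22 µm filter and is free to engage their receptors. Your sentence covers everything left by the killing, so we need those to be much the same thing.

Could the reporter simply be unable to respond? Healthy monocytes and strong positive controls dispose of general failure, and three dilutions help with dose. So where does the bacterial material go? Having no colonies tells us that the cells are dead, but they needn't have dissolved. A cationic lysin can kill by damaging the membranes and cutting the wall while leaving most lipopolysaccharide and lipoprotein attached to cell-sized remains. At 1 mg/mL, a positively charged protein could also clump negatively charged fragments together. Your spin and filter would remove both, and a low-binding membrane doesn't help when the particles are larger than its pores. Yet those remains could sit on a lens, and monocytes can respond to them.

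Would the broth control reveal that loss? Growing Pseudomonas sheds free lipopolysaccharide, flagellin and small vesicles, which pass through the filter, so the broth should respond either way. Your test cells were washed, which removed that shed material beforehand. Purified lipopolysaccharide says nothing about recovering debris either. Every control could therefore behave perfectly while the inflammatory material sits in the pellet.

There's also a second route to baseline. Lysin carried into the wells could bind lipopolysaccharide and mask it, or dampen the response without harming the cells. Lysin alone wouldn't show that, because there is no signal there to suppress. Masking might be useful in a cleaner, but it might not survive rinsing.

So the sentence wouldn't be justified, and that result would support only "Filtered supernatant from lysin-treated P. aeruginosa did not detectably activate NF-κB in these monocytes at the dilutions tested." To answer the residue question, test the whole killed suspension, unspun and unfiltered, which is feasible because your dose leaves no colonies. Run an equal number of washed, heat-killed bacteria beside it to show that this much material is detectable, and spike a portion of the lysin-treated suspension with a submaximal dose of lipopolysaccharide to check for masking.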